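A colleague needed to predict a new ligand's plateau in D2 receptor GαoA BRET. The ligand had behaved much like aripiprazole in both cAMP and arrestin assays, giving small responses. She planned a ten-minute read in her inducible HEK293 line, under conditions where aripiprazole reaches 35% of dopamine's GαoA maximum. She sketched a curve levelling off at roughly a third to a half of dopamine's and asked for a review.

Carrying a partial maximum between assays is usual, but it fails when spare receptors saturate the GαoA sensor and lift even weak agonists to 95–100%. Here aripiprazole reaches only 35% under the intended conditions, so weak activation is clearly not saturating the sensor. Her intermediate plateau is reasonable. She should run the titration, leave the fitted maximum free and compare efficacy by plateau as usual. Results differ between laboratories and expression levels, so she should keep aripiprazole on each plate to check that it stays partial.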